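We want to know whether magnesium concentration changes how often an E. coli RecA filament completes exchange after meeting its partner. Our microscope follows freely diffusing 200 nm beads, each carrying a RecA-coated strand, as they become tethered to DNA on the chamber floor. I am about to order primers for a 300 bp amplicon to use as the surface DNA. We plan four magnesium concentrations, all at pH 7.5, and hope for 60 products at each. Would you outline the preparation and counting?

Order primers for a target with a 228 bp duplex center and a 36-nucleotide single-stranded tail on either side. Both tails belong to the 300-nucleotide anchored strand, which must complement the invader throughout. The ordinary amplicon is likely to yield almost nothing in this force-free assay at pH 7.5, leaving you comparing counts near zero. With tails, expect one or two encounters in ten to persist.

Amplify the long strand with a 5′ surface anchor, the invader with a 5′ bead-binding label, and the outgoing strand with nested primers. In each of these three PCRs, the primer for the unwanted strand needs a 5′ phosphate so that lambda exonuclease can remove that strand. Digest, gel-purify the remaining strands, and anneal the long and outgoing ones. Purify the hybrid on another gel, since any uncovered long strand could capture beads by simple annealing.

Immobilize the hybrid. Form filaments on the bead-bound invader with 2 µM RecA, 2 mM ATP and ATP regeneration at pH 7.5. Film for 15 minutes, wash, and divide the remaining tethers by the encounters exceeding 200 ms. Accept as products only those that move like a 300 bp duplex standard, and expect to discard about a third.

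Include no-RecA, heterologous-DNA and ADP chambers, where only a few encounters per hundred should persist. In a separate test, move the bead to the outgoing strand and check that release exceeds control levels.

Calculate fields per concentration as 60 / (encounters per field × 0.15 × 0.65). If you get 30 encounters per field, that means 21 fields. Pilot each concentration and substitute its own efficiency and product fraction, because these defaults come from one laboratory and tail length has not been optimized.

Report your findings as applying to tailed targets, where exchange may start through RecA-assisted annealing.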